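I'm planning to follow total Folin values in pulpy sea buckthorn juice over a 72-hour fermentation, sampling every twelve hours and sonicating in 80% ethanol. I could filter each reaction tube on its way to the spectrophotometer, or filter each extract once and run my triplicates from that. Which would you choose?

**Best answer:** One option throws material out before it can register. That skews a result whenever the rejects differ from what remains. Ecologists who drop species-poor fossil sites can inadvertently drop particular habitats too, shifting the scores of their range models.

Your rejects would be fine solids, which probably retain reactive compounds even after sonication. Expect to lose roughly a fifth to a third of the signal. Because the loss varies among samples, it could also distort your time course, however tight the triplicates.

Choose the first option. Resuspend each extract, complete the reaction with the solids present, then filter through 0.22 μm Nylon 66 and read promptly at 760 nm. Stagger the tubes, and filter standards and blanks too. Don't substitute a hard preliminary spin, which loses at least as much.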